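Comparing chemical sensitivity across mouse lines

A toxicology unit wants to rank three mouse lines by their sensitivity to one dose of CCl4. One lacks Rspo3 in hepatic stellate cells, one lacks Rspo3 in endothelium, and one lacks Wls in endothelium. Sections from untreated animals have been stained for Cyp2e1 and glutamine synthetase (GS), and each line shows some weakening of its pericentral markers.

A ranking drawn from these slides could wrongly assign partial protection to all three lines. Stellate Rspo3 loss narrows the Cyp2e1 zone, preserves GS and reduces necrosis mainly in the midzone. Endothelial Rspo3 loss affects GS while leaving Cyp2e1 and injury unchanged. Endothelial Wls loss can prevent detectable injury altogether, although some hepatocytes still express Cyp2e1. Staining does not establish susceptibility, and even normal livers keep their outer one or two positive layers after dosing.

The ranking must therefore come from measured damage. Dose each line and its controls identically, and include vehicle groups to establish each genotype's baseline. Compare day 2 ALT/AST and necrotic area. Do not count missing GS as damage, since deletion alone can remove it. Include an earlier bleed, because Wls protection rests on few animals and slight or transient injury remains possible. The ranking applies only to the exposure tested.

Any follow-up on recovery requires a different design. Give CCl4 first, induce deletion afterwards, and verify comparable starting injury.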